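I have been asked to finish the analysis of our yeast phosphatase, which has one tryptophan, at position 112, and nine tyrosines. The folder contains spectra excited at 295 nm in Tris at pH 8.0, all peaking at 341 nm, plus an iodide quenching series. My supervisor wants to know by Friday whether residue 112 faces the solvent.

Before I write "partly exposed", I need to know what is glowing. Some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. It could distort both my peak and my iodide slope, and a buffer blank would not remove it.

I will make W112F and scan it at identical concentration, pH and settings. If it is essentially dark, I can interpret the existing data. If it emits, I will put 7-azatryptophan at 112, excite at 310 nm and read near 380 nm, checking that unlabelled protein gives no band. Friday's answer must be provisional.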